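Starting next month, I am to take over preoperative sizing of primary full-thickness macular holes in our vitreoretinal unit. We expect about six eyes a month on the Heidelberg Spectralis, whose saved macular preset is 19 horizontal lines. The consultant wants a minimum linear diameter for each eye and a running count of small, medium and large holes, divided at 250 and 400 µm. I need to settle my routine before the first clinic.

The preset is the first thing to change. It gives diameters about 50 µm smaller on average than radial scans, so about one of my holes in five would be counted in a different group. Careful caliper work won't cure that, since experts get the same shortfall. The lines probably just miss the long axis or the center.

I need the narrowest gap within the widest meridian. For that I'll acquire 24 radial sections, centering them on the hole myself. I can steady fixation with a target for the other eye, and I'll redo anything decentered. Then I'll scroll to the section where the hole is widest and measure its narrowest gap in the 1:1 µm display, parallel to the pigment epithelium and avoiding any operculum.

If the consultant wants to compare a patient with a trial that used horizontal scans, the horizontal reading is the right one, so I'll keep the raster too. My log will show the mode beside every number, and the running count will come from the radial values.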